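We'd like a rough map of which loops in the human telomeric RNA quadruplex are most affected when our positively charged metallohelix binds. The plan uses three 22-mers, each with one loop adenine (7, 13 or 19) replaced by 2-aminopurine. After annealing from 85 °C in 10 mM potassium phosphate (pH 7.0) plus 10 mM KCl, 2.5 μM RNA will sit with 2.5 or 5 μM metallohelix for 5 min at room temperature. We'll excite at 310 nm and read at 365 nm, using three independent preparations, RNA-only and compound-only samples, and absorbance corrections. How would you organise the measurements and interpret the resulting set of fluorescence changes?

Each probe reports on its own surroundings: 2-aminopurine generally brightens when unstacked and dims when stacked or close to a quencher. The three RNAs may start at different intensities, so each needs its own unbound reference.

One concern is that substitution could change the fold. To spoil the map, it would have to alter the topology or substantially rearrange the binding surface. That is unlikely here. The probes replace loop adenines, leaving every tetrad guanine intact, and telomeric RNA strongly favours the parallel fold in potassium, unlike its more polymorphic DNA counterpart. The roughly 25 mM potassium present is sufficient at room temperature. Small changes in local stacking are possible but tolerable for a rough comparison.

A second concern is that the metallohelix could quench the probe through energy or electron transfer, which absorbance corrections do not remove. This could contribute appreciably, but at micromolar concentrations it essentially requires binding. It therefore still reports association, although it prevents equating a decrease with tighter stacking or direct contact.

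The plan can proceed as written. For each preparation, measure all three RNAs at 0, 2.5 and 5 μM metallohelix with identical timing and settings, alongside buffer and matching compound-only samples. Subtract the appropriate blank and correct for absorbance at 310 and 365 nm, using the factor 10^((A310 + A365)/2) for a standard 1 cm cell. Then plot F/F₀ for each position at one and two equivalents. The largest reproducible fractional changes identify the most affected loops, with increases suggesting unstacking and decreases suggesting stacking or nearby compound. Similar changes at all three positions would fit binding over a terminal tetrad or at several comparable sites, while one dominant response would suggest a preferentially perturbed loop. Further change at two equivalents could reflect either greater occupancy or an additional site.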